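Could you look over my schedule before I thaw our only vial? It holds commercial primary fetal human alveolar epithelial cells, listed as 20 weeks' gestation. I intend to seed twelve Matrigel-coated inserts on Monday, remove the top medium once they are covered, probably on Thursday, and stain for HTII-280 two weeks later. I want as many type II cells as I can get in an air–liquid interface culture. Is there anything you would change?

Type II cells in these cultures accumulate after the membrane is covered, and submersion yields more than air does. Thursday's lift would probably cost you some, so postpone it.

Keep both compartments filled for 7–14 days with alveolar epithelial cell medium plus CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. Expect around a tenth of cells to become HTII-280+, peaking near day 14 before dropping. They persist when lifted at that point. Drain the tops two Mondays after seeding, continue the same medium underneath, and stain 7–14 days later.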